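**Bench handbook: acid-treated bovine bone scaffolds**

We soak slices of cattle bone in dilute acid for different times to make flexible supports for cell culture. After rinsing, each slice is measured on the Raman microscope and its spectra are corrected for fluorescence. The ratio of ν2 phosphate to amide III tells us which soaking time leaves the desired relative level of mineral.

1. Place any baseline points near 375 and 500 cm⁻¹. A point within 380–410 cm⁻¹ sits on an organic shoulder and sacrifices mineral signal.
2. Fit the intervening region instead of integrating it, because that shoulder persists as mineral dissolves and would pass for leftover apatite.
3. Assign one Gaussian near 392 cm⁻¹ to matrix. Add four width-limited Gaussians, beginning around 420, 430, 450 and 460 cm⁻¹, to describe phosphate. Allow no negative amplitudes.
4. Report the summed area of the latter four only, as the first is not mineral.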